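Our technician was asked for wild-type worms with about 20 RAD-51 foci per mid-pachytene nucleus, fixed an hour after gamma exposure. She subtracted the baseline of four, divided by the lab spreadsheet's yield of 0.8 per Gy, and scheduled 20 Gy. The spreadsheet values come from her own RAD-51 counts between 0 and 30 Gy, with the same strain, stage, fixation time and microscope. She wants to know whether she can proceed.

Her calculation stands. Doses come out much too low when the divisor is a DNA break yield of about two per Gy, which predicts roughly three times the induced foci that appear. That gap varies between laboratories and should be checked by local counting, but her divisor already comes from such counts under matching conditions. No correction is needed, and (20 − 4) / 0.8 gives 20 Gy. This lies within her calibrated range and well below the 60 Gy at which focus positions change. She should proceed and verify the count in this batch as usual.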